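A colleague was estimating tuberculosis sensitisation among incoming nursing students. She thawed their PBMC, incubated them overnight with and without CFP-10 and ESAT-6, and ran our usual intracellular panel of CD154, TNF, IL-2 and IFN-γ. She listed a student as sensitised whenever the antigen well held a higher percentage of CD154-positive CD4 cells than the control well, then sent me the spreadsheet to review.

I asked her to redo the calls. After overnight culture, CD154 is noisy enough that many IGRA-negative people remain positive despite subtraction, so her list could be far too long. She should count CD4 cells producing any of the three cytokines and compare each student's wells by a one-sided Fisher's exact test. A call requires a Benjamini–Hochberg adjusted p-value of 0.01 or less, plus at least three times the control frequency. Since experience with CD154 varies between laboratories, she should also try both readouts on local donors known to be IGRA-negative or IGRA-positive.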